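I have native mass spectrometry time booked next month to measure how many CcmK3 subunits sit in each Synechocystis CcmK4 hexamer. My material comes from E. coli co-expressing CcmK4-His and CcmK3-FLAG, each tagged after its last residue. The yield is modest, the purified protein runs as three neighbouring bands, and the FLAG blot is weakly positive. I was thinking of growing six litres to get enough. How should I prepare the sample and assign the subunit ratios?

Change the construct before scaling up. Move His to the N-terminus of CcmK4 and leave FLAG at the C-terminus of CcmK3. C-terminally tagged CcmK4 seems to undergo proteolysis, and it is recovered poorly alongside CcmK3. Same-end tags also give a weaker partner signal. Six litres would supply more of a heterogeneous sample, in which clipped subunits could confuse the mass assignments.

1. Compare the old and new constructs in small cultures, since the evidence for this improvement is only qualitative. Include CcmK4 co-expressed in His-tagged and FLAG-tagged forms as a positive control.
2. Scale up once you have abundant, intact bait and a clear FLAG band, which will normally be weaker than the control.
3. Exchange the protein into ammonium acetate and measure the monomer masses.
4. Assign each hexamer as n times the CcmK3 mass plus (6 − n) times the CcmK4 mass, including tags.
5. Isolate a mixed species and dissociate it to confirm that both monomers emerge.

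Expect CcmK4 homo-hexamers alongside mixed ones, mainly with n = 1 and sometimes n = 2. These ratios need not hold in native shells.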